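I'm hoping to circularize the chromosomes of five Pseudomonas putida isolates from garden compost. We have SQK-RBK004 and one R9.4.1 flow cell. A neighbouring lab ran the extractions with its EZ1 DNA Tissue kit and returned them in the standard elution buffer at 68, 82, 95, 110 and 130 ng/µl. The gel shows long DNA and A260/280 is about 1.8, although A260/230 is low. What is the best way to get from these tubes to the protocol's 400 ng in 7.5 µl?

Use 2 µl of each extract with 5.5 µl of nuclease-free water, and accept that you will be under 400 ng. Meeting that target would require about 3.1 to 5.9 µl, whereas anything over 2 µl of EZ1 eluate reportedly hampers the rapid library reaction. Sodium azide in the buffer may be responsible. Extra extract can therefore leave you with fewer reads.

Begin by checking the masses. The allowed volume is 2 µl or 400 divided by the concentration, whichever is less, so all five get 2 µl. They will contribute 136, 164, 190, 220 and 260 ng. Each exceeds the roughly 125 ng that can be sufficient for chromosome closure.

Then go straight to barcoding. EZ1 buffer depresses A260/230 on its own, so that reading is no reason to purify these samples, and routine cleanup is unlikely to improve sequencing. Reserve it for an extract that falls far below 125 ng, or an occasion when you need the full input. In that case, add an equal volume of AMPure beads, flick to mix, wash, and elute in about 20 µl of water. After measuring again, you may use up to 7.5 µl to approach 400 ng.

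Run the flow cell until each isolate has at least 50× coverage, which is about 300 Mb for a 6 Mb genome. Examine the barcodes individually. Expect difficulty if coverage is below about 30×, reads average under 2 kb or read N50 is under about 3 kb. When Flye does not circularize a chromosome, give the reads to a second assembler, bearing in mind that the genome's repeats may be the obstacle.

The volume limit is a precaution with little published support. To see how much it matters in your hands, give separate barcodes to 2, 4 and 6 µl of one eluate and to a bead-cleaned control.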